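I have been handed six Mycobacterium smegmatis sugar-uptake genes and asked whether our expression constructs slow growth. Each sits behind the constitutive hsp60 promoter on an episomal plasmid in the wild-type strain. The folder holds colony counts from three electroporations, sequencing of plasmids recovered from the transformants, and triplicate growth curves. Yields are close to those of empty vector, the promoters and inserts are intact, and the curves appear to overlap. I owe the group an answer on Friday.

Before I accept six negatives, I should ask whether anything held expression down. That worry arises when a screen compares growth with and without anhydrotetracycline (ATc). The inducer does not necessarily release TetR repression fully, so a protein can stay below the amount needed to inhibit growth. In that case I would transform every construct into cells lacking TetR and look for a collapse in colony yield.

These genes, however, run from hsp60 in wild-type cells. There is no TetR to remove, and expression has been on since the plasmids went in. A strong inhibitor should already have cost us most of the transformants. The sequencing also shows that I am not looking at survivors with broken inserts.

The ordinary comparison will therefore do. I will fit the exponential part of each curve, calculate doubling time as ln(2) divided by the growth rate, and compare each construct with empty vector. If the differences fall within replicate scatter, I will report all six as non-inhibitory at the expression these plasmids achieve.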